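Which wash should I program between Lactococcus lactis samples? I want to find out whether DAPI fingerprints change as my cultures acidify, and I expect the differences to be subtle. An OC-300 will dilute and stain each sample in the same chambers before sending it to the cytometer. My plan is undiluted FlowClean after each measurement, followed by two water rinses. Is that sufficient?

A fingerprint can reflect the wash that preceded it as well as the culture. On the OC-300, undiluted or 10% FlowClean slightly shifts the DAPI pattern of live Kocuria rhizophila despite two water rinses, as you would expect if leftover droplets expose the cells to the cleaner's protease. At 1%, cleaning is about as good as at 10% and the shift is absent. Undiluted cleaner also clears some species no better than water.

Mix 5 mL FlowClean with 495 mL ultrapure water. Send it through every port, chamber and syringe after each measurement, then rinse twice with ultrapure water. Expect roughly 1–4% carryover.

Lactococcus may respond differently, so split one culture, measure a background water blank, and alternate samples and blanks a few times under each of three washes: water, 1% and undiluted cleaner. Carryover is the blank's cell concentration minus background, divided by the preceding sample's concentration. Use 1% for your acidification series if its fingerprints match the water-only ones and it cleans about as well as the best of the three.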